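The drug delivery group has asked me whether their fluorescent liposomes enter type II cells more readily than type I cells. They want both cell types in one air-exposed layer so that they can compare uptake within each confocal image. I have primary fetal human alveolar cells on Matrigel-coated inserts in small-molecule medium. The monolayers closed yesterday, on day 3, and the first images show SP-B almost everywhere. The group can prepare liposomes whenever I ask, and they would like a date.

This comparison depends on having enough real type II cells in each field. The SP-B signal cannot assure me of that, because almost all these immature cells carry it along with type I markers. I need HTII-280 for type II cells and HTI-56 for type I cells.

Going to air now would be the obvious move, but it would shrink my eventual target population. Type II cells gather on the sheet after it closes, and submersion favors that process. I will therefore keep the cells covered through day 14, feeding every two to three days, and only then drain the top chamber. Another week on the same medium, supplied from below, should mature the junctions and surfactant production. I will offer day 21.

Even then, I should plan enough fields for only about a tenth of the cells to be type II. Support for this schedule is narrow, so I will follow submerged spares on days 7, 14, and 21, recording 100 × HTII-280+ cells / total nuclei and positive cells per area. If the counts flatten sooner, I can lift the next batch earlier.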